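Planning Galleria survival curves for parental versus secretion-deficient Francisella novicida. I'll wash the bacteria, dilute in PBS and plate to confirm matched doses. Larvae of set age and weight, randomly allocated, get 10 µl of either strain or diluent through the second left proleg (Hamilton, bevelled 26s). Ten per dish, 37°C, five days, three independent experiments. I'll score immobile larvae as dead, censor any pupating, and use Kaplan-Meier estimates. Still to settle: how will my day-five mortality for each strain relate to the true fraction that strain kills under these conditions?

My day-five count will include every death, whatever its cause, so I need to consider how many larvae the procedure itself kills. A needle wound, 10 µl of fluid and five days at 37°C could each contribute. However, that volume through a proleg with a fine needle is well tolerated by healthy late-instar larvae, as is that temperature. I'd roughly expect background mortality between zero and 10%, and my diluent group experiences all three stresses, so I will see it directly.

How much would that shift the answer? If background and infection act independently, observed mortality is the true fraction killed plus the background fraction of the remainder. With 5% background, a true 90% reads as 90.5%, and a true 20% reads as 24%. The attenuated strain is affected more, but even that is only about one larva in thirty. I'd need background losses nearer 20% or 30% to be seriously misled, and those would be obvious in the PBS dishes.

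I also wonder about censoring pupating larvae, since they may be the healthier ones, and removing them could push the estimate upwards. That would take substantial early pupation while the others were still dying. With larvae of set age and weight followed for only five days, I expect few such cases and little bias.

So I expect each strain's day-five Kaplan-Meier mortality to be close to the true fraction it kills at that dose and temperature, at most a few percentage points high and well within sampling uncertainty. I'll run the plan as it stands and show the PBS curve alongside both strains, without attributing a stray death or two to the mutant if the diluent group loses as many.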